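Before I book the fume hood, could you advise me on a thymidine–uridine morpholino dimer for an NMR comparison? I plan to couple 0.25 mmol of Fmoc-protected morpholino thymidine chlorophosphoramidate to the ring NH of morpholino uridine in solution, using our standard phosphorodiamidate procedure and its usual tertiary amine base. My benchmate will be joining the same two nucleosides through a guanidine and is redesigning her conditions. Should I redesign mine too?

Your standard procedure can stay as it is. Her coupling has a particular difficulty if it uses iodine to activate Fmoc-protected morpholino thymidine thiourea for reaction with morpholino uridine in dichloromethane. In that system the bulky base 2,2,6,6-tetramethylpiperidine competes through its own NH, and its adducts become the major side products. The remedy there is a large excess of N-ethylmorpholine, which gives more guanidine and keeps the Fmoc protecting group on.

The deciding detail in your message is the chlorophosphoramidate. Your uridine will react at phosphorus, and no thiourea is activated at any stage. There is consequently no such intermediate for a base to capture. Your tertiary amine also has no NH with which to form that kind of adduct. Sharing the two nucleosides does not mean sharing the side reaction.

Dry your glassware and solvent as you normally would, charge the monomer and base in the established proportions, and use your regular workup and purification. Book the hood and run the full 0.25 mmol preparation.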